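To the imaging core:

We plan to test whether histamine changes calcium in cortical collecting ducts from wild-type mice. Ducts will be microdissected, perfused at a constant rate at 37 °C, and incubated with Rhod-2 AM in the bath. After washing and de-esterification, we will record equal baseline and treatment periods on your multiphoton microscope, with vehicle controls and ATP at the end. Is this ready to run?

Reply:

Your plan relies on an externally applied dye finding its way into cells, which can make them seem unresponsive if surrounding material keeps it out. In a living kidney, Rhod-2 AM injected under the capsule loads proximal tubules but scarcely marks collecting ducts, even with export blocked. Poor access is probably responsible, and micropuncture is the remedy there.

That explanation requires tissue between the dye and the duct, and your dissection removes it. Isolated perfused ducts load efficiently, so bath loading is right. Flowing ducts can be active without a drug, with roughly threefold spontaneous peaks in the animal, but your steady perfusion, matched periods and vehicle controls already cover that. Please book the microscope and proceed as written.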